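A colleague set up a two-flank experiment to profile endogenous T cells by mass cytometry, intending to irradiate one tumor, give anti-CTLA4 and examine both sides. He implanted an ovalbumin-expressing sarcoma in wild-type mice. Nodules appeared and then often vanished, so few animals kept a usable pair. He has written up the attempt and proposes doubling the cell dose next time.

Nodules that carry ovalbumin and then vanish suggest CD8 rejection, which doubling the inoculum may not overcome. He should pilot a lone 200 µg intraperitoneal injection of depleting anti-CD8 on implantation day. Every mouse may then retain its tumors, with abundant CD8 cells returning and expressing exhaustion markers by roughly three weeks.

He also needs undepleted mice receiving the same therapy, with CD103 measured on both groups' tumor-specific CD8 cells. Briefly silencing the implantation response can forfeit cures by radiation plus anti-CTLA4, though treatment beginning three weeks after depletion has yet to be evaluated.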